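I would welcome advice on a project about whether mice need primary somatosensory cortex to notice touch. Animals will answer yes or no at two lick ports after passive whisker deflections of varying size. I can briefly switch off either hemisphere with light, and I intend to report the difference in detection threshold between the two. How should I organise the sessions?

Mix laser-off trials into every session, include stimulus-free trials, and judge each hemisphere against that baseline. Contralateral silencing makes mice answer "no" more often, and ipsilateral silencing makes them answer "yes" more often, so your threshold difference would add two opposing biases together. Not every lab gets the same result, so look for this in yours.

Confirm suppression by recording. The ipsilateral side is a usable control only if precise estimates show unchanged "yes" rates and false alarms. Bilateral silencing largely cancels the bias, so if ipsilateral answers shift, add it and verify the cancellation.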